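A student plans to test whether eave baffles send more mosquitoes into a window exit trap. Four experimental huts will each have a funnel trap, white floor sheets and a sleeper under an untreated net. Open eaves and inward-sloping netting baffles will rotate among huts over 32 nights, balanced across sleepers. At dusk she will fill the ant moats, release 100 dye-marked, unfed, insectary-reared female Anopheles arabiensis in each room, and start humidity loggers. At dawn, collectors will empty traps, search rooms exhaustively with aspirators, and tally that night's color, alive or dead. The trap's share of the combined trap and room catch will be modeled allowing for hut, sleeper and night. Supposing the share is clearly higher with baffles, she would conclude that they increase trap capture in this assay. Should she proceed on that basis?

A released mosquito can finish the night in the trap, remain in the room, or go missing, and we count only the first two. Baffles obstruct escape through the eaves, so they can change our denominator as well as our numerator. We need to see whether that could manufacture the proposed result.

Take some purely illustrative numbers. With open eaves, suppose 30 are trapped, 30 remain and 40 escape, giving a share of one half. If baffles merely keep those 40 in the room, the share falls to 30%. For it to rise above one half, more than 50 must enter the trap. More generally, with equal releases and at least equal recovery, a higher share means more mosquitoes trapped. Escape could therefore hide a benefit, but it would not create this positive result.

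Could baffles instead lower recovery from the room? Their netting offers a resting surface, and overlooked mosquitoes would inflate the share. However, the search is exhaustive, and those misses would have to outweigh the escapes prevented. Ants could remove bodies, but the moats are filled, white sheets make corpses visible, and dead mosquitoes count. The untreated bed net adds no insecticidal irritancy and limits feeding in both arrangements.

Baffles may also redirect airflow, host odor and dawn light, or alter humidity. If that steers mosquitoes toward the window, it is part of their effect on capture. Dye and insectary rearing may alter flight, but both arrangements share them, and her claim is confined to this assay. Counting only that night's color excludes wild entrants and the previous night's stragglers, while rotation separates baffles from huts and sleepers.

I am fairly confident that she should proceed as planned. The main risk, unequal escape, works against the result she proposes to interpret, so a clearly higher share would support her conclusion that baffles increase trap capture in this assay.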